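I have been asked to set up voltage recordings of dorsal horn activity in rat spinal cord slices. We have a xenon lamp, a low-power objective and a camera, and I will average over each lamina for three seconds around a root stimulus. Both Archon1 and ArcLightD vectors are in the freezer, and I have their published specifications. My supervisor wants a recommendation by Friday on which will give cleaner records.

Most people would pick Archon1 for its published photostability. But that describes single cells under intense red lasers, whereas my lamp will excite it feebly and my averages will include all the tissue's background glow. It could be dimmer than ArcLightD and fade about twice as much, losing several percent per sweep. Support for that is slim, and I cannot assume it holds in cord. I will pilot both without stimulation, under the intended lighting, and compare unfiltered values of 100 × (F_start − F_end) / F_start, noting brightness and absolute loss too.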